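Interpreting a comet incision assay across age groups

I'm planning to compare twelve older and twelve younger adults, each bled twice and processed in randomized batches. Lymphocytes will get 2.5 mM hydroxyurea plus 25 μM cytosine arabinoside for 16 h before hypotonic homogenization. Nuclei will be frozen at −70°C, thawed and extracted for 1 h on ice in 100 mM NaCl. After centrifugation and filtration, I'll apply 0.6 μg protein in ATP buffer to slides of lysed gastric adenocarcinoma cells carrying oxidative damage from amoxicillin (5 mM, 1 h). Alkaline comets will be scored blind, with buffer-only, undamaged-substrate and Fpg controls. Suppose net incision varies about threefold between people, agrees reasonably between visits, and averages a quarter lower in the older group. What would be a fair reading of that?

My first thought is that a poor extract could make a donor look repair-deficient, since enzymes can leak from nuclei, lose activity on thawing or stay in the pellet. But sporadic losses large enough to create a threefold spread should also spoil agreement between visits. To create the age gap, preparation would have to remove about a quarter more activity per microgram specifically from older donors. With randomized batches, identical handling and equal protein loading, I have little reason to expect that.

I also wonder whether the tails could reflect existing substrate breaks or nonspecific nucleases. The buffer-only and undamaged-substrate controls account for those, while Fpg confirms that amoxicillin left cleavable lesions. Neither is therefore likely to explain a difference in net incision.

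I would read this as reasonably stable differences between people in their extracts' ability to incise oxidatively damaged DNA, with activity about 25% lower on average in the older group. With twelve per group and that spread, individuals will overlap considerably and the size of the gap will be imprecise. It supports an age-associated reduction in the recognition and incision steps of base excision repair under these conditions, without measuring gap filling or ligation.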